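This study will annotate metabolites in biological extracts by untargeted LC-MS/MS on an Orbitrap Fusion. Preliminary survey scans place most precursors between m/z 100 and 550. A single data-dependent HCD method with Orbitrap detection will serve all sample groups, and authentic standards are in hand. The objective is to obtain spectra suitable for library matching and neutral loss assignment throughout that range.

Each spectrum records only fragments successfully transferred to the analyzer, and on the Fusion detection declines above roughly five times the first mass. The customary start of m/z 50 would therefore compromise precursors above about 250.

We will start at 85, extending useful coverage to approximately 425. Smaller fragments will come from separate scans starting at 50 for precursors below 250.

Because findings differ among laboratories, we will first measure standards spanning our range at starts of 50, 70, 85 and 100, with other settings unchanged, and retain the lowest that preserves absolute heavy-fragment intensity.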